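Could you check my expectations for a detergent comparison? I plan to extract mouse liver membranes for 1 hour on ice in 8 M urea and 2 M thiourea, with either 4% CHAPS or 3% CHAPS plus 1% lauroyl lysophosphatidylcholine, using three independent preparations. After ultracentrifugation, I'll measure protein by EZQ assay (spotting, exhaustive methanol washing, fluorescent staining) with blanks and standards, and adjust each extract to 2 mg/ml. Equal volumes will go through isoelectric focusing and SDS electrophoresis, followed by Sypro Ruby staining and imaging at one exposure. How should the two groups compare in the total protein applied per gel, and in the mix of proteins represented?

The main thing that could unbalance your loading is lysophosphatidylcholine registering as protein. At 1%, a 1 µl spot carries about 10 µg of it against a few micrograms of protein, and the stain can respond to hydrophobic material. However, this short-chain lipid dissolves readily in methanol, while protein stays fixed on the paper. Even 1% retention would leave only 0.1 µg, which would have to stain as brightly as protein to cause an error of roughly 5%. Exhaustive washing with millilitres of methanol should do better, and blanks of each buffer would reveal any residue. Extracts above roughly 5 mg/ml should be diluted into the assay's range.

Detergent capacity is unlikely to separate the groups much. The first buffer contains about 65 mM CHAPS, and the second about 49 mM CHAPS plus 23 mM lysolipid. Both supply 40 mg/ml of detergent against probably a few mg/ml each of protein and membrane lipid. Both detergents are also net neutral, so neither should disrupt focusing.

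The urea has less margin, since 8 M is around its solubility limit on ice. Crystals could form during the hour or in a cold centrifuge. That would affect both buffers and mainly reduce yield, which your normalization corrects, but check for crystals and redissolve them before spinning at about 15 to 20°C.

Expect the same total protein applied in both groups, within assay error: for example, 200 µg per 100 µl. Any overall gain in extraction yield disappears when you adjust to 2 mg/ml. The mix can still differ, most likely as a largely shared pattern with some membrane proteins stronger or newly visible with the lysolipid, and shared proteins making up a slightly smaller fraction. Summed Sypro Ruby signal should be similar, though not necessarily identical, because proteins differ in staining and in recovery through focusing.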